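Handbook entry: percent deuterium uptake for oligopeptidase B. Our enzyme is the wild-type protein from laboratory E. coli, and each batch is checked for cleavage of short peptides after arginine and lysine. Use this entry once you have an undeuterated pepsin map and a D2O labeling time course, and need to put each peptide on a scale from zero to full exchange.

1. Saturate one folded aliquot with a tight-binding active-site inhibitor and confirm inactivity. Even an oligopeptidase may cut itself in guanidine, losing peptides containing its target residues.
2. Give another aliquot solvent alone, because covalent inhibitors can hide the catalytic peptide.
3. Fully deuterate both for three hours at 25 °C in 6 M deuterated guanidine with reductant, matching the labeling deuterium fraction.
4. Compare both with your map, since the evidence comes from one other enzyme. Normalize rescued peptides to the inhibited tube, and the catalytic peptide, if it survives, to the uninhibited tube.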